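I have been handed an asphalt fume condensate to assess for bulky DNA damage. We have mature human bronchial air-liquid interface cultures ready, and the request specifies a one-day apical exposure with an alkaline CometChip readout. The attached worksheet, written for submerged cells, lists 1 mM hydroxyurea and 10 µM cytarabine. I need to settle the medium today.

Comet tails include damage caused by the repair inhibitors themselves, and differentiated bronchial tissue suffers more of it than monolayers. Copying the worksheet could bury the condensate's effect. I will start with 0.25 mM hydroxyurea and 2.5 µM cytarabine basally. Evidence for that pair is thin, so I will also try zero, half, twice and four times those amounts, each with vehicle and 0.57 µg/cm² benzo[a]pyrene. I will keep a nontoxic pair that detects benzo[a]pyrene without driving controls past 20–30% tail DNA, and then test the condensate.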